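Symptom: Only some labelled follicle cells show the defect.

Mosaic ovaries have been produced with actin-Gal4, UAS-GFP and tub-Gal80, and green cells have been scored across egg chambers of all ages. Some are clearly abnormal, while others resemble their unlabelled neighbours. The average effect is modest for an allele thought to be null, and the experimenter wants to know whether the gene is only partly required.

Possible cause: Once chambers reach stage 6, cells that still carry Gal80 may express GFP, probably because the driver becomes too strong. If they make up a fraction f of green cells, the measured effect shrinks to about (1 − f) times its true size.

Remedy: Sort the images by stage and keep those before stage 6. Regard older green cells as having uncertain genotypes. To study older chambers, switch to a Gal4-independent label, such as loss of ubiquitin-driven nuclear GFP.

Precaution: Pipetting can create convincing false clones that lack nuclear GFP and aPKC, Dlg, Crumbs or Par-6. Use needles for separation, and delay pipetting until after fixation, with 1000 µl tips. Some damage will remain, so check for twin spots outside polar and stalk cells, and see what the same handling does to ovaries incapable of making clones.

Confirmation: Support for the leak comes from a single laboratory, so count green cells at every stage in your own matched FLP-free flies. Omitting heat shock is less decisive because spontaneous clones can occur. If normal-looking mutants vanish with independent marking at the same stage, mislabelling was the likely explanation.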